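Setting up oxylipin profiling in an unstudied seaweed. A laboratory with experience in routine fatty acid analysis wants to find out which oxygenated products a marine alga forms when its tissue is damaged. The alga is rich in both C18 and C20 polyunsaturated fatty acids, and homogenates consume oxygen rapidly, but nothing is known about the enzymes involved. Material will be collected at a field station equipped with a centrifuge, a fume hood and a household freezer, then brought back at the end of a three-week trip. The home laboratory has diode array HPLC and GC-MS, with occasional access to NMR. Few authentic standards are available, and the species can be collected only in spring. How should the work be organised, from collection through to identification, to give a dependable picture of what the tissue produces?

Wound and extract fresh tissue at the station, because freezing itself triggers oxylipin formation. Homogenise replicate 5 g portions, incubate for 2 and 20 minutes, acidify to pH 4 and extract immediately into ethyl acetate with an internal standard. Include intact tissue quenched in hot isopropanol, and homogenates given individual C18 or C20 substrates.

Reduce half of each extract with triphenylphosphine, since hydroperoxides keep poorly. Freeze everything in dry acetonitrile with 0.005% BHT under nitrogen, and transport cold. Some allylic epoxides may survive extraction, and storage in methanol slowly converts them to 1:1 pairs of methoxy hydroxy artifacts. To check, extract one portion unacidified and store half in each solvent, looking for pairs unique to methanol. Near departure, extract a kilogram of wounded tissue for NMR, and keep a voucher.

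At home, screen at 205, 235 and 270 nm, then locate hydroxyls by GC-MS of methylated, silylated fractions, which needs few standards. Reserve NMR for major unknowns, and use chiral HPLC to distinguish enzymatic products from autoxidation. Rehearse on a local seaweed first, comparing fresh and stored extracts.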